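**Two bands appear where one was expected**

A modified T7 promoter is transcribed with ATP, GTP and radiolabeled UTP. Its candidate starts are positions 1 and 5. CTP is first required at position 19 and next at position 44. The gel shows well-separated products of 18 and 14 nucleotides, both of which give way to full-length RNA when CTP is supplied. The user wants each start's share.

Calculate the possible lengths first, subtracting each start position from each stop position. A longer band becomes ambiguous when downstream RNA can leak through one stop and reach the upstream product's length at another, which requires stops spaced like the starts.

Here the starts are 4 positions apart and the stops are 25 apart. Leakage would give 39 or 43 nucleotides, far from either band, so 5′-end labeling is unnecessary. Assign the 18-mer to position 1 and the 14-mer to position 5. Divide each signal by its number of labeled phosphates, then express each as a fraction of their sum.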